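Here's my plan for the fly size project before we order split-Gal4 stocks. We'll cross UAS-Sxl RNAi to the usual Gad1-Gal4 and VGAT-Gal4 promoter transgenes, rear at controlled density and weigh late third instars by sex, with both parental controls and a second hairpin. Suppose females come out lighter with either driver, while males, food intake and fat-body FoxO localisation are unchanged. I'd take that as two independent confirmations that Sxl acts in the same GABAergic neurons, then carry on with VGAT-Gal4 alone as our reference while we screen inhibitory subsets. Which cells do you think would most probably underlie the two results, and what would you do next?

A female-specific reduction fits Sxl biology. The second hairpin makes off-target knockdown unlikely, parental controls cover insertion effects, and controlled density and unchanged intake argue against crowding or undereating. The phenotype would probably be real, leaving its cellular source to be settled.

Endogenous Gad1 and VGAT should mark largely the same neurons. These drivers, though, are promoter fragments inserted elsewhere in the genome, and each can miss GABAergic cells while including unrelated ones. Agreement between them locates the effect only if there are no separate populations capable of giving the same result. Body weight is a poor readout in that respect, because several neural and endocrine routes converge on it.

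The strongest alternative is the insulin-producing cells of the brain. They are few, easily overlooked within a broad expression pattern, and powerful regulators of growth. Stray expression there by either driver could yield lighter females. Normal fat-body FoxO might appear to exclude them, but it is a snapshot of one signalling output in one tissue. It could miss an earlier or modest change, or an effect of another secreted product. Normal feeding does not exclude them either.

A reasonable working expectation is therefore two sources, with GABAergic neurons behind one result and insulin-producing cells contributing to the other. This is tentative, and the weights cannot say which driver is which. The costly case would be VGAT-Gal4 acting through the insulin cells, since the whole inhibitory screen would then be judged against a reference with a different cause.

Before ordering, cross both drivers to a nuclear reporter and stain larval brains for Dilp2 and GABA. Then repeat the knockdowns with Gal80 expressed in the insulin-producing cells. Keep both drivers meanwhile, and adopt VGAT-Gal4 as the sole reference only if its effect survives that subtraction.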